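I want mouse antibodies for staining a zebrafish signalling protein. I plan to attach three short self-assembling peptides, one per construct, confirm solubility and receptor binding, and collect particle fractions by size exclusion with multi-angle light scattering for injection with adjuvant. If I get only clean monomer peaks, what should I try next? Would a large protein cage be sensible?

Best answer: You would be judging usefulness by resemblance to an ideal preparation. When that appearance isn't needed for function, good material goes in the bin and nobody learns otherwise. DNA extracted from roots with a soil kit can fail the usual absorbance purity limits yet amplify well, because contaminants that absorb light needn't inhibit PCR.

Your chromatogram is like that purity reading, and immunisation is your PCR. Stopping at the chromatogram could mean rebuilding something that already works, and large cages draw strong responses against themselves.

Keep the monomer fractions. A peptide fusion with no detectable assembly can be considerably more immunogenic than plain antigen, although that isn't assured for yours. To prioritise, look for slightly slower release from immobilised receptor by surface plasmon resonance, without rejecting anything for lacking it. Then immunise with the fusions and the identical unfused domain, holding dose and adjuvant constant, and compare titres against the unfused protein.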